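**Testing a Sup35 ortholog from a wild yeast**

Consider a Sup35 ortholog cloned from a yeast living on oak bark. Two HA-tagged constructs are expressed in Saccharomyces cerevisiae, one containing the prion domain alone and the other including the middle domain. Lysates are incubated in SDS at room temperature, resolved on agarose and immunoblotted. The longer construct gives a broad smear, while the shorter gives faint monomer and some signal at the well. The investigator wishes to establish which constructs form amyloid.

An unheated lane cannot exclude amyloid, because some resistant assemblies enter agarose only after boiling. For each construct, load an aliquot boiled in SDS sample buffer for about 7 minutes beside an unheated one. Score a polymer smear in either lane as evidence of amyloid. Do not require conversion to monomer, since these polymers may partly survive the heat. A known heat-sensitive amyloid, boiled in parallel, must collapse. Such behavior is sparsely documented, so corroborate positives in cells with thioflavin T staining and hexanediol resistance.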